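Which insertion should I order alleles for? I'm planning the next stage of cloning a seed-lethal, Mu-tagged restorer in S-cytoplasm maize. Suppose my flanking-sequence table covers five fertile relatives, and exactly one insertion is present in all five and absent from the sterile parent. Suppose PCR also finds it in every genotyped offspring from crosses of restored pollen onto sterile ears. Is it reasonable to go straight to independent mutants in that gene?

Best answer: In CMS-S, pollen needs a restorer to function, but it needn't be the particular restorer you are following. New ones arise by mutation at many loci. That is one possible reason, with little direct evidence behind it, why a causal insertion sometimes goes unseen in a fertile relative. Detection misses and sample mix-ups are others. When no insertion turns up in the whole panel, insisting on complete sharing can throw away the gene, so you keep those found in most plants and investigate the negatives.

Your insertion is in all five relatives and every offspring tested. You have no negative to retest and no fertile noncarrier to put through an allelism cross. A perfect match gets tested first.

Sharing alone doesn't prove causation, since a linked insertion can travel with the restorer. So check that independent alleles restore fertility in S cytoplasm and fail to complement your seed phenotype. A 5′ untranslated region insertion with no phenotype would be inconclusive. Return to near misses only if this candidate fails. Yes, order the alleles.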